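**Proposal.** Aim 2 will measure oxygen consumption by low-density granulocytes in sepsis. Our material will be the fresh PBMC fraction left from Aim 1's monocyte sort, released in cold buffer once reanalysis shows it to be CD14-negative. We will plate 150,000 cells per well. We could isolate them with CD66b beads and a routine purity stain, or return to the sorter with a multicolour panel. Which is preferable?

**Review.** Naming a population after the single antigen used to catch it is risky wherever illness puts that antigen on its neighbours. With whole sepsis PBMCs, CD66b beads can catch CD66b-low CD14⁺ monocytic cells, which pass as pure and would contribute their respiration to the granulocyte reading.

But those cells must be in the input to be caught. They carry CD14, and your input has already been sorted and verified to lack CD14-positive cells. A second sort would cost time and yield to remove something that is gone. Proceed with the beads and the routine stain.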